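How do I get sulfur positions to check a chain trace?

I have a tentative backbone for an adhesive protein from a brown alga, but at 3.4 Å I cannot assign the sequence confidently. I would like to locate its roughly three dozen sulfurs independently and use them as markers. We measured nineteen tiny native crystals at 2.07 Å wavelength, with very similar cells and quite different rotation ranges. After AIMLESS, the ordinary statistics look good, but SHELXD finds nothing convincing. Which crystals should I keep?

Best answer: People usually start pruning crystals at this point, but that assumes the merge has preserved whatever signal they contain. Yours is only about 1% of the amplitude. Scaling imperfections can wipe it out while the ordinary statistics remain excellent.

Keep all nineteen for now and change the program. Feed the unmerged files, indexed alike, to phenix.scale_and_merge without combining Friedel mates. It corrects scales locally and weights each data set to protect the anomalous differences, which can be enough to rescue a search. Reduce minimum_datafile_fraction to around 0.05, or lower if needed to admit your shortest sweep. Do not worry about single crystals with anomalous correlations near zero.

Rerun SHELXC and SHELXD on that output, and look for a distinct group with high CCall and CCweak. Prefer a subset only if its own Phenix merge is clearly stronger. If you do need more data, work toward multiplicity of a few hundred and I/σ well beyond 100.

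This has not been tested broadly, so compare both merges, and XSCALE too if you have it.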